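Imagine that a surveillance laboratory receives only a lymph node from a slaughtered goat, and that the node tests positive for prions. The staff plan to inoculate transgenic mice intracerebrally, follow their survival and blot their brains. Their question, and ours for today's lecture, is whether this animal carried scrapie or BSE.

Band size depends on the recipient as well as the strain. Goat BSE gives 21K in some ARQ mice, and scrapie often gives 19K in VRQ and bovine PrP mice. So inoculate all three. Multiply each fraction positive by a mean survival score, which is 1.00 under 200 days and drops one sixth per 100-day bracket to 0.17. Experimental goat BSE puts VRQ about 0.5 or more below both others. That margin is unproven for potentially low-titre nodes, so check comparable references first. Require individual blots to agree, and report uniformly poor transmission as inconclusive.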